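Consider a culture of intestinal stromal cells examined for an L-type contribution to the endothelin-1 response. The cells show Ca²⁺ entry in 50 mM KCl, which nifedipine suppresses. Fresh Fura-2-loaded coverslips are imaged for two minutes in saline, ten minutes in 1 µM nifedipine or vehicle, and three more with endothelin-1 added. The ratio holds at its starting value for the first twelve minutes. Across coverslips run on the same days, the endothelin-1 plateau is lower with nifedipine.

A lower plateau arises when a blocker removes part of the influx that sustains it. Nifedipine can imitate this in some non-excitable cells by raising Ca²⁺ itself, thereby shifting the baseline or depleting stores. Here, however, the ratio stayed at its drug-free value throughout the wash-in, so the ordinary reading holds. Subtract baseline from plateau, average the cells on each coverslip, and compare drug with vehicle using coverslips as replicates. Since nifedipine also suppresses depolarisation-evoked entry, the reduction supports an L-type contribution to the endothelin-1 response.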